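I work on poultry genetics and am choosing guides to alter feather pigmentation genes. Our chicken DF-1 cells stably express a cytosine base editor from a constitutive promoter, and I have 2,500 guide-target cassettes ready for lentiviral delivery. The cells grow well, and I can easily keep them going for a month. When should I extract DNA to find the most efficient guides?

Aim for days 10, 14 and 17, using two independent infections. Although edits are permanent, poorly editing cells may overgrow the rest, so waiting three weeks or more can lower editing and replicate agreement even at high coverage.

Don't assume this timing transfers to chicken cells. Sample days 3, 6, 21 and 27 too, and identify consecutive harvests with near-maximal editing that agree across days and infections. Within each infection, divide their summed edited reads by summed total reads for every guide and position. Omit later harvests if editing or agreement declines.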